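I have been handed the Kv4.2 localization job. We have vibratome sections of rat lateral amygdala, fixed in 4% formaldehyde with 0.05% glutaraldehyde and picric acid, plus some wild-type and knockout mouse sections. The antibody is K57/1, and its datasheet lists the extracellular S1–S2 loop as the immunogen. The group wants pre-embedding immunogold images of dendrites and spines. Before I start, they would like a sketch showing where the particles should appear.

Most people would find the loop on a topology diagram and draw gold outside the cell. That would put my dots on the wrong side. In aldehyde-fixed rodent amygdala, K57/1 labels the cytoplasmic side, so I will draw particles just inside the extrasynaptic membranes of somata, dendrites and spines. The predicted epitope gets a separate symbol.

I should not blame grain size or oblique cuts when I see this. Neither explains why the antibody also gives peroxidase product inside dendrites and labels the protoplasmic face of replicas. The cause is unknown, and I have no grounds to redraw the native channel.

Because the evidence is qualitative and limited to this antibody, I will check our material. I will cryoprotect in sucrose, freeze-thaw to permeabilize, and run a Kv4.2 C-terminal antibody in parallel. I will score both sides of cleanly cross-sectioned membranes and confirm the compartment with peroxidase. The mouse sections will get identical processing. If the inner label matches the second antibody and vanishes in the knockout, I will accept it and write our counting rule around it.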